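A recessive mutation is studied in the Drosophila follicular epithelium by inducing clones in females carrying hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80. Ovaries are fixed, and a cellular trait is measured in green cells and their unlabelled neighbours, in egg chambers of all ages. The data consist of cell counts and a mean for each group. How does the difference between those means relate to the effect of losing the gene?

Begin with what makes a cell green. A homozygous mutant has lost Gal80, so Gal4 switches on GFP. From stage 6 onward, however, cells that retain Gal80 can also turn green, probably because actin-Gal4 outgrows its repressor. The evidence for this is limited and unquantified, and what follows is reasoning to check in your own stocks.

1. At a given stage, let m be the mutant fraction and L the chance that a non-mutant cell is green. If every mutant is green, the total green fraction is G = m + (1 − m)L.

2. Matched flies lacking FLP have m = 0. With identical temperature, staining and imaging, their green fraction therefore estimates L, assuming both groups leak equally.

3. Rearranging gives m = (G − L)/(1 − L). The non-mutant share of green cells is f = 1 − m/G.

4. Let normal cells average W and mutants W + D. Green cells then average fW + (1 − f)(W + D), which equals W + (1 − f)D.

Simply comparing the means thus recovers only about (1 − f) of the effect. If L were 0.2 and G were 0.4, m would be 0.25, and a defect present in every mutant would appear in just five of every eight green cells.

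Because this estimate is rough, the best course is to keep f near zero. Stage every chamber and score only those before stage 6. For older chambers, establish genotype without Gal4, for example by loss of ubiquitin-driven nuclear RFP.

Marker loss has its own source of false positives, since pipetting can strip fluorescence and staining from healthy-looking cells. Separate ovarioles with needles and pipette only after fixation, using 1000 µl tips. Look for twin spots away from polar and stalk cells, and inspect identically handled ovaries that cannot form clones.

Finally, compare the two marking systems at the same stage. If normal-looking mutants vanish with independent marking, they were probably mislabelled.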